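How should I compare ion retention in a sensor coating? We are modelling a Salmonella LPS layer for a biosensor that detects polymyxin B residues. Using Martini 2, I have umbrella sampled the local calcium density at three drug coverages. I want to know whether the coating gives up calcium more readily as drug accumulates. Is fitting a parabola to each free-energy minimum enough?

Screen all your windows for frozen headgroups before you fit anything. In Martini 2, calcium-poor LPS can turn glassy, trapping nearby ions and water. Colistin brings that on after less calcium loss, and polymyxin B might too. Your coating could then seem to retain calcium better even if the drug loosens it, with perfectly stable curves.

Use, say, the closing microsecond of each window. Draw top-down average density maps for calcium, core sugars and water among the headgroups. Fluid water gives a haze, while glassy water gives pinpoints. Next, average the lipid A phosphates' root mean square fluctuations and compare with an unbiased, drug-free layer. Pinpoints plus a drop mark the onset.

Where all three coverages are mobile, fit F = k(ξ − ξ₀)² + c, with ξ the calcium count per area and ξ₀ its preferred value. Smaller k means easier release. If they share no mobile range, or k climbs with glassiness, you can't isolate retention.

This safeguard is unvalidated, and your composition may behave differently, so repeat the checks atomistically with and without drug.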